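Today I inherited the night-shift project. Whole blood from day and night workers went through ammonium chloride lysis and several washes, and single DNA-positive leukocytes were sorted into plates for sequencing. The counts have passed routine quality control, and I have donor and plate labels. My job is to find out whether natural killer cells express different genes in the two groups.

My first instinct is to compare the groups directly, but the sort only guarantees that each drop held a nucleus. A reticulocyte could have shared the drop, spending the well's reads on globin while the leukocyte supplied enough genes to pass. In mouse blood, something like 40% of wells can carry globin despite thorough cleanup. That estimate is thinly supported and may not transfer to people, so I need my own.

For each well, I will average log(counts per million + 1) over HBA1, HBA2 and HBB, and note globin's share of all counts. If the histograms show separate peaks with the genes rising together, I will draw tier boundaries in the gaps. Otherwise, I will use the score itself.

Deleting positive wells could waste much of the dataset. I will keep recognisable natural killer cells with enough non-globin reads and model expression on shift plus tier, accounting for donor. Then I will tabulate tiers by donor, plate and shift, check that clusters do not track them, and see whether the shift effects survive among wells without globin.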